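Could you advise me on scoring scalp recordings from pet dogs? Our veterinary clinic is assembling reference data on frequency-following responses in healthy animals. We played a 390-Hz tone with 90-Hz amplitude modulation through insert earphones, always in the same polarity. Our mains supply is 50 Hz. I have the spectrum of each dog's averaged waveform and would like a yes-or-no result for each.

Score each dog at both 390 and 480 Hz, and let either count. Your tone contains sidebands 90 Hz above and below the carrier, and a normal listener may respond detectably at a sideband only. Reading 390 Hz alone would mark that dog negative. Leave out 300 Hz, which is a mains harmonic.

Require power exceeding 4.05 times the mean of 20 nearby noise-only bins, corresponding to 0.025 per test, and clamp the tubing to exclude leakage. How often this matters in dogs is uncertain, so tally your sideband-only cases.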